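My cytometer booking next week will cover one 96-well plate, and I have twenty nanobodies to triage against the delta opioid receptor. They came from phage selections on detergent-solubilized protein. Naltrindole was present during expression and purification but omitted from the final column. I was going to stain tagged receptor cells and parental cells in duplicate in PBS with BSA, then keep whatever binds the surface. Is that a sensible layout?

Spend the duplicate wells on naltrindole. Some clones may need that drug as part of their binding surface, even though you left it off the last column, and plain buffer would lose them in both replicates.

Twenty clones on two cell lines, with vehicle or naltrindole, take 80 wells and leave 16 for controls. Do not swap in naloxone, because recognition can hinge on a single functional group.

Pretreat for 30 minutes at 4°C with 10 µM naltrindole, which comfortably saturates this receptor. Add one volume of nanobody for a final 250 nM and wait an hour. For those wells, put 5 µM drug in every wash, the secondary reagent, and the final suspension. Select cells positive for the surface tag, and keep clones reaching five times the matching parental signal in either condition.

Discard nothing yet. Book another session to test the panel with an agonist and two chemically distinct antagonists, which may reveal other binders. Titrate drug-dependent hits with and without their partner, and examine remaining negatives after permeabilization.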